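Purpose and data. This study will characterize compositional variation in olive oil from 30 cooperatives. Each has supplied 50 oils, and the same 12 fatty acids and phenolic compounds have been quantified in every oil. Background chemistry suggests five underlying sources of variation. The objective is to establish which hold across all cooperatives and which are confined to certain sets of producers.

The customary analysis, separate PCAs with a congruence threshold of .95, often rejects exactly shared components because noise and rotation distort each solution. We will instead assess the fit sacrificed by imposing equal loadings, using common and cluster-specific simultaneous component analysis.

Data standardized within cooperatives will be modeled as Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ, where C contains 5−s common columns and Bₖ contains s columns for cluster k. A scree test on all-specific models will set the cluster count.

Pooled data will initialize C, and cluster residuals Bₖ. Estimation will alternate between scores, Fᵢ = √50·UVᵀ from the SVD Xᵢ[C, Bₖ] = UDVᵀ, and regression updates using all oils for C and each cluster's oils for Bₖ. Cooperatives will move to their best-fitting cluster until assignments stabilize. We will retain the best of 25 random partitions and one all-specific start.

Across s = 0 to 5, we will plot explained variance R(s) and maximize [R(s)−R(s−1)]/[R(s+1)−R(s)], judging endpoints visually. C, rotated separately, will be reported as shared. Because model selection often errs, neighboring solutions will accompany it.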